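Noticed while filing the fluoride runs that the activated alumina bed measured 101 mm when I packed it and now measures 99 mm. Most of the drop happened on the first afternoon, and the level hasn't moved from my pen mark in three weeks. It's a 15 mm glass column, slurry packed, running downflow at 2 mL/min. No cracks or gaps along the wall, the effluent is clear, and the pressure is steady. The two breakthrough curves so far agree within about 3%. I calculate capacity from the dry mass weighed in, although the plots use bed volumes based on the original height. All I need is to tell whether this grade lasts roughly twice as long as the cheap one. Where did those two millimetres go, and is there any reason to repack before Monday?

The two millimetres went into the spaces between the grains, and there's no reason to repack. A slurry-packed bed normally settles a little when flow starts, as the grains nudge into a closer arrangement. Yours lost 2% of its height, mostly on the first afternoon, and has held for three weeks with clear effluent, steady pressure and repeatable curves. That is a well-behaved column.

The effect on your numbers is very small:

- Capacity per gram is unchanged, because the same mass of alumina is still in the column.
- The bed volume has gone from about 17.8 to 17.5 mL, so your plots understate the bed volumes treated by 2%. That is within the agreement between your runs and negligible against a twofold difference.
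- The empty bed contact time has gone from about 8.9 to 8.7 minutes, which won't affect the comparison.

Note both heights in the file and say which one the plots use. Repacking would only cost you time and introduce more variation than the settling did.

For the cheap grade, use the same feed, pH, flow and breakthrough limit, and let the bed settle under flow with fluoride-free water for an afternoon before marking its height. Compare litres treated per gram as well as bed volumes, since the grades may pack to different densities and you probably buy them by weight. Carry on with Monday's run as planned.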